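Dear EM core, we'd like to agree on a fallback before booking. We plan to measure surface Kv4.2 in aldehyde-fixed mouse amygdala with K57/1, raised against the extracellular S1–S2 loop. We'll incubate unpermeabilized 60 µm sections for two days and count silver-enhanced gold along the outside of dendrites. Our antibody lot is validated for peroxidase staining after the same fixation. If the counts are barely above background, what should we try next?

Most people would blame the fixative for destroying the epitope, but your lot's validation under the same fixation makes that unlikely.

We would look instead at how both access and scoring depend on one untested expectation about the side of the membrane. Label in fixed tissue doesn't always appear where the immunogen suggests. When it doesn't, a protocol tailored to the predicted side can fail however good the reagents are.

In your plan, omitting permeabilization may restrict access to the interior, and the counting rule ignores any gold that gets there. Low counts could thus be mistaken for scarce surface channel.

K57/1 in fact specifically labels the cytoplasmic side of the plasma membrane in aldehyde-fixed rodent amygdala. This is unexplained and rests on qualitative evidence, though different methods agree.

Your next step, and preferably your first, should be a permeabilized pilot. Fix with 4% formaldehyde, 0.05% glutaraldehyde and picric acid, cryoprotect in sucrose, and freeze-thaw. Score both sides of cleanly cross-sectioned membranes, and let us check a peroxidase-labeled set for product inside dendrites. Include a Kv4.2 C-terminal antibody and identically processed knockout sections. If gold lining the inner edge matches that antibody's pattern and is absent from the knockout, count it as your plasma membrane signal.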